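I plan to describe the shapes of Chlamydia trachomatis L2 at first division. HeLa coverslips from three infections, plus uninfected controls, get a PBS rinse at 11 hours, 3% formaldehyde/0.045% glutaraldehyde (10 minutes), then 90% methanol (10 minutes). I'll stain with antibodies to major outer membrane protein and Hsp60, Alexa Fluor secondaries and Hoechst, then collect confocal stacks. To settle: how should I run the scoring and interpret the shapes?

My first thought is whether the preparation could manufacture a bud. Methanol extracts lipid and can shrink cells, and reticulate bodies have no conventional rigid wall. Here, though, they are crosslinked first, inside their host cells, with some glutaraldehyde to stabilize them. I would expect modest shrinkage and occasional wrinkling. To turn equal sisters into a mother and a bud half her diameter, processing would have to remove nearly nine-tenths of one sister's volume relative to the other, repeatedly, while leaving a smooth outline. That is unlikely, and uninfected controls or not, I see no reason to change the fixation.

I also wonder about viewing angle. These cells are roughly a micrometre across, so a single plane through a tilted pair could make one look much smaller. The stacks deal with that, provided I measure each lobe at its own widest plane. Axial blur will still hide some end-on pairs and the smallest protrusions, so I would mark those as unresolved.

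I would therefore go ahead, sampling at roughly 0.15–0.2 μm in z and setting background from the uninfected coverslips. I would score every isolated inclusion containing one or two bacterial bodies as round, polarized or protruding, unequally two-lobed, equally two-lobed, or unresolved. The outer membrane protein gives the outline, Hsp60 shows whether a lobe contains cytoplasm, and Hoechst shows whether DNA has entered it, although a nascent bud might lack both signals. I would record the smaller-to-larger diameter ratio, neck width and marker distribution for each infection. Ratios near one from the earliest constriction would support binary fission, while a continuum from small protrusions to nearly equal lobes would support polarized, budding-like division. I would take reproducible asymmetry as real morphology, treating absolute sizes as fixed-cell values and the order of stages as an inference from snapshots.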